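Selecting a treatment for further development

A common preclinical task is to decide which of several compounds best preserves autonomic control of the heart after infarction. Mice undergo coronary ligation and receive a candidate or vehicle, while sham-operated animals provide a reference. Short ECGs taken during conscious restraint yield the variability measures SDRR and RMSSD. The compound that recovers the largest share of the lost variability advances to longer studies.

The ranking depends on there being a loss to recover. The recovered fraction is (treated − vehicle)/(sham − vehicle). In restrained C57BL/6 mice, variability starts so low that infarction scarcely reduces it. The denominator approaches zero, and the ranking becomes noise.

Select the strain, therefore, by its baseline in the actual apparatus. C57BL/6 × 129 F1 hybrids typically begin three to four times higher, and infarction can remove roughly 60–80% of that variability. Experience varies among laboratories, so verify this locally. Take ten-minute ECGs from both backgrounds after the planned acclimatisation, and require a severalfold gap. That gap should close ten minutes after intraperitoneal atropine (0.5 mg/kg) plus propranolol (1 mg/kg).

Size groups from the pilot's spread, allowing for a smaller deficit and only partial recovery. About half of infarcted hybrids die, so purchase 2.5 males or two females for each survivor required. Record on days 3, 7, 14 and 28, and rank the compounds only once vehicle-treated animals fall clearly below shams.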